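When does a specific tool stop being specific?

In worms, the rab-3 promoter is supposed to restrict gene silencing to nerve cells. Yet its transgenes can switch on in the aging gut, leaving the source of any change in lifespan uncertain.

In mice, anti-CD4 is supposed to eliminate helper T cells. Yet it can also slow a transplanted myeloma, probably because that tumor displays CD4, and so conceal the protection that the T cells gave.

Each tool meets cells that its original validation overlooked.

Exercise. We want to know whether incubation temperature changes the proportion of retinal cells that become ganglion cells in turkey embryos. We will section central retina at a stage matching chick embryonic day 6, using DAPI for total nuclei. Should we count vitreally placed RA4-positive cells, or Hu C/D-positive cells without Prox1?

Solution. A borrowed marker in a young tissue may likewise reach unintended cells. The counterparts of gut and tumor are other neuronal precursors, which would inflate the proportion and make altered neurogenesis resemble altered fate. In chick, every class transiently expresses RA4 and neurofilament-M, and neither shape nor vitreal position sorts them out. Suspect this in turkey, and test for RA4 overlap with Prox1 or the amacrine marker AP2α.

Prefer Hu C/D without Prox1, starting from the chick dilutions of 1:100 and 1:5,000. That rule also needs validating, so check that the selected cells lack AP2α at each temperature. Collect no later than planned, because chick Hu C/D labels amacrine cells from day 7. Early cholinergic amacrine cells lack both Prox1 and AP2α, so exclude them separately by choline acetyltransferase staining.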